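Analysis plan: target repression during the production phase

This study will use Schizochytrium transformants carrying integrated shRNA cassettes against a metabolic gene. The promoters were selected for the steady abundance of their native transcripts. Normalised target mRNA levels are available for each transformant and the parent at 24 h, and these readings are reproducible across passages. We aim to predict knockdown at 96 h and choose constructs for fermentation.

The natural first choice is to carry each 24 h value forward unchanged. We will avoid this because shRNA knockdown in Schizochytrium weakens as a culture ages, even when the promoter's native transcript is flat. Agreement across passages only compares cultures of equal age.

First, we will establish whether the strain has a native or introduced RNA-dependent RNA polymerase (RdRP). This enzyme amplifies silencing, and its absence is a plausible but unproven reason for the decline. Without it, we will assume fading.

Second, wherever sampling is possible, we will measure three independent transformants per construct at 24, 60 and 96 h. Knockdown will be K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised target abundance.

Third, and most importantly, constructs with only early data will receive a lower central prediction. For moderate or strong knockdown, we will use K(96) ≈ K(24) − 0.20. This equates the loss with the roughly 20% that an added RdRP restores at 96 h, read as percentage points. We will also report the relative reading, K(24)/1.2, and use it for weak constructs to avoid negative values.

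Fourth, we will label these predictions as estimates and repeat the analysis with losses of 5–35 points, a range based on judgement. Any flux model will let the target enzyme regain capacity over time. A conclusion that changes within the range will require a late measurement.

Fifth, where sustained repression is needed, we will follow the same construct with and without added RdRP for the entire fermentation. We will tune depth by crossing several promoter strengths, usually the larger influence, with several target positions, and rank the constructs during production.

The decline is better established than its magnitude. The discount derives from one host strain, is not a fitted decay rate, and may be too severe for some constructs.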